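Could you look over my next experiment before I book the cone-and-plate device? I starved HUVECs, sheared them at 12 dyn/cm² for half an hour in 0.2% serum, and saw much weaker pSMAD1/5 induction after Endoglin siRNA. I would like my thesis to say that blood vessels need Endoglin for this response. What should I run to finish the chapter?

Starving before brief flow is standard, but it removes most BMP9 and BMP10, which can make a ligand-capturing co-receptor seem indispensable. Blood supplies plenty of ligand. Build the chapter around unstarved cells in 20% serum, static dishes included, and compare siRNA with control after both 30 minutes and 24 hours. Expect your early deficit to disappear, and expect knockdown to raise pSMAD1/5 by the next day. Keep your existing blot as the ligand-limited comparison. Write "required" only if the deficit survives in rich medium, and acknowledge that vessels remain untested.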